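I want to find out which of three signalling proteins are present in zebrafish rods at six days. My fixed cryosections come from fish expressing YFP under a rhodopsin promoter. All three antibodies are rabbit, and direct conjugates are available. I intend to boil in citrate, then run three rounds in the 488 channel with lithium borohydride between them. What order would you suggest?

Change the channel before choosing the order. Unlike GFP, rod YFP can come through boiling citrate still fluorescent, and it can outlast borohydride as well. All three proteins could then seem to be in rods even if none is. Not every lab sees this, so start with a check.

1. Image an antibody-free transgenic section before and after your full treatment, using the planned exposure. Compare it with a treated non-transgenic sibling.
2. Unless the two match afterwards, leave 488 to YFP throughout and put your targets in far-red.
3. Stain the weakest target first, with a secondary. Use direct conjugates thereafter, because another anti-rabbit secondary would find the earlier primaries.
4. Between rounds, apply 1–2 mg/ml lithium borohydride for 30 minutes under white light. Alexa Fluor 647 may only dim, so image for carryover before continuing. Align the rounds on DAPI.
5. Take a section from the same line through every round without primaries. Believe a rod signal only when it is spectrally separate from YFP and absent from this control.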